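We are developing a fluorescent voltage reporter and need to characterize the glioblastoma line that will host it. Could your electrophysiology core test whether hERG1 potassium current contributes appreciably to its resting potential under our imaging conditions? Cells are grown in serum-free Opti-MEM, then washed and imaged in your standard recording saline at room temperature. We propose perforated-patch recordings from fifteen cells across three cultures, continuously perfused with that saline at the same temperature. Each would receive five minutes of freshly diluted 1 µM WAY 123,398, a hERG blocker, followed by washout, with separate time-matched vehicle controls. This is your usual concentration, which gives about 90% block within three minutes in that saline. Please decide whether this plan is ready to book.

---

I need to decide whether a voltage change, or its absence, would answer their question. Inferring a current's role from a blocker requires that the drug works in the bath and that recording leaves the cell in the state of interest.

Could the usual concentration fail here? Protein binding or something in the growth medium might reduce potency, but the cells are washed and continuously perfused with the very saline in which we get about 90% block. The drug is freshly diluted, and five minutes exceeds our usual three.

I know that many hERG blockers need channels to open, so block at rest can develop more slowly than during voltage pulses. That gives me some pause. However, glioblastoma lines commonly rest at fairly depolarized voltages where hERG channels keep visiting the open state, and that is also where they would most plausibly influence the resting potential. Channels held almost permanently shut would escape block but supply little current. With the extra exposure time, I consider this a small risk for a question about an appreciable contribution.

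Could the recording itself mislead me? Whole-cell dialysis can run hERG down and shift the resting potential, but perforated patch largely avoids that. Drift or a solvent effect could resemble depolarization, but the time-matched vehicle cells would show it, even if washout proves slow. Fifteen cells across three cultures, each compared with its own baseline, should reveal a substantial, reproducible effect.

That leaves relevance. hERG gating depends strongly on temperature and external potassium, so the answer might differ in warm Opti-MEM. But they are asking about imaging conditions, and they image in this saline at this temperature. Nor can the drug distort an optical signal here, because we are measuring voltage with an electrode.

I am fairly confident that depolarization beyond the vehicle response would indicate a hERG contribution, and that a flat response would argue against an appreciable one during imaging. I will book the recordings as proposed.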